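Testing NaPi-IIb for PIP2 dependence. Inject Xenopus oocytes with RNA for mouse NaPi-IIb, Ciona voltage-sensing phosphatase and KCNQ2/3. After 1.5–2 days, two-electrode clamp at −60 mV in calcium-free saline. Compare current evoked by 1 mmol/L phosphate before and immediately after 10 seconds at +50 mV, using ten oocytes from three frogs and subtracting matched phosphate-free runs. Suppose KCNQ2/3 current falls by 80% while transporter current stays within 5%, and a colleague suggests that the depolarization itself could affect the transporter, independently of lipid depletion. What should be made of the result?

The Ciona phosphatase is largely inactive at −60 mV and switches on with depolarization, removing the 5-phosphate from PI(4,5)P2. Resynthesis in oocytes takes roughly tens of seconds to minutes, so a measurement immediately after the pulse samples a depleted membrane. KCNQ2/3 needs PIP2 to open, and its 80% fall reports substantial depletion in the same cell. Subtracting matched phosphate-free runs removes the changing channel current and endogenous currents, leaving the transporter's contribution.

Could the pulse itself have affected the transporter? NaPi-IIb is voltage dependent and will slow at +50 mV, but its voltage-driven transitions relax in roughly milliseconds to tens of milliseconds, far faster than the lipid recovers. Both measurements are made at −60 mV. Ten seconds is also too short to shift bulk sodium or phosphate appreciably in a cell as large as an oocyte.

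The direction of the result matters too. Had transport fallen, a direct voltage effect would have been a competing explanation. With transport unchanged, the pulse would have to cause a lasting stimulation that matched a hidden PIP2-related loss in both size and timing, cancelling it to within 5% across ten oocytes from three frogs. Nothing here suggests such a coincidence. An inactive-phosphatase control would be needed to assign a change to lipid depletion, but there is no change to assign.

The colleague's suggestion therefore does not alter the reading. Mouse NaPi-IIb current, at −60 mV and 1 mmol/L phosphate, is insensitive to an acute fall in PI(4,5)P2 large enough to suppress KCNQ2/3 by 80%.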